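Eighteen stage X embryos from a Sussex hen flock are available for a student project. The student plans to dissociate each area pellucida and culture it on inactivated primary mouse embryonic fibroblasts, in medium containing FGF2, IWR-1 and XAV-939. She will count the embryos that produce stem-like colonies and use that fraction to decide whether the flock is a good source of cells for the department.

**1. What would a quick reading of a low count get wrong?**

It would blame the flock. In this medium, primary fibroblasts support colonies from only about a tenth of chicken embryos, even with both inhibitors.

**2. What should she change?**

She should use inactivated STO feeders, keep both inhibitors, and hold FGF2 near 4 ng/mL. Most embryos should then yield colonies. Evidence across breeds is lacking, so she should test a few eggs first.

**3. Will the department gain a permanent line?**

No. She should expect several passages at most and freeze cells early.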